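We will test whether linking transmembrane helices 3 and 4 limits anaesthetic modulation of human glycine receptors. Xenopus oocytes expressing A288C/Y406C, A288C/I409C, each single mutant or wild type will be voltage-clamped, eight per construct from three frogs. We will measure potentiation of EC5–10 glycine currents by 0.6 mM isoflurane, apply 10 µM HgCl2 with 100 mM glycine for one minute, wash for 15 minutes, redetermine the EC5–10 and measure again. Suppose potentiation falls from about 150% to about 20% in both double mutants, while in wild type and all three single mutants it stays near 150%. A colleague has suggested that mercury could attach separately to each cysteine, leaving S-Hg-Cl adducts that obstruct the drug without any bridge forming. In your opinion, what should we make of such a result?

I first ask what the double mutants have that the singles lack. Besides a possible bridge, they can carry two mercury adducts, so the singles don't automatically cancel the colleague's effect. But each adduct would have to do essentially nothing alone, while together they removed nearly 90% of the potentiation, in two different pairings. That is possible, but demanding. The chemistry also argues against it: once mercury binds one thiol, a neighbouring thiol is at very high local concentration and readily displaces the remaining chloride, which should outpace a second attack by 10 µM HgCl2.

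I also wonder whether the before and after measurements are comparable, since potentiation shrinks higher on the glycine curve. Redetermining the EC5–10 deals with a shift in sensitivity, and the unchanged controls argue against lingering desensitisation or mercury acting at native cysteines.

I would therefore read the result as good evidence that mercury bridges 288 to 406 or 409, and that linking helices 3 and 4 strongly limits isoflurane modulation. Separate adducts are an unlikely explanation. The result leaves open whether the bridge restrains a necessary movement or impedes drug binding, but the stated conclusion holds either way.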